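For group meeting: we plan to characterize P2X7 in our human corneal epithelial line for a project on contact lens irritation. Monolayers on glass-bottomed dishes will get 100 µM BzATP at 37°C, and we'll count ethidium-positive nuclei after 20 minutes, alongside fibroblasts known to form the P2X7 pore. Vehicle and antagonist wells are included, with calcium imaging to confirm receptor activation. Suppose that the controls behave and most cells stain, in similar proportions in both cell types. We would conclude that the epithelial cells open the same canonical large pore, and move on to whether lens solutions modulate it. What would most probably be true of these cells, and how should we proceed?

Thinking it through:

Could the staining be plain damage from warmth, glass or illumination? Clean vehicle wells make that unlikely. Could BzATP be acting elsewhere? It activates other purinergic receptors, and its usual triethylammonium counterion can shift intracellular pH. But block by a selective antagonist would point to P2X7. I accept that the receptor is involved. The calcium signal supports activation, though it says nothing about pore size.

Is ethidium a neutral reporter of that size? Not quite. It is a fairly small dye with one positive charge, so it can use routes that pass bulkier dyes poorly. It also binds nucleic acids, which traps it and keeps the inward gradient going. A slow trickle can therefore light up a nucleus in 20 minutes.

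What does the count measure, then? It tells me how many cells eventually crossed a brightness threshold. Fibroblasts might cross it in two minutes and epithelial cells in eighteen. Both would score the same. With most cells positive, the assay is near its ceiling and could hide a large difference in permeability.

Do I have reason to expect a difference? I have some. Dye permeability through P2X7 depends on receptor abundance, splice variants and membrane lipids. Forms with a shortened tail can carry calcium while supporting little dye uptake. A barrier epithelium need not match a fibroblast in any of these.

I think these cells very probably have functional P2X7. I suspect their dye pathway is slower or more restrictive than the canonical pore, though I am less sure of that. I am confident the matching counts cannot establish equivalence.

Before testing lens solutions, I would record uptake continuously in both cell types and compare initial rates. I would do this with ethidium and with a larger, doubly charged dye such as TO-PRO-3, keeping the antagonist wells. Call the pore canonical only if both dyes behave as they do in fibroblasts.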